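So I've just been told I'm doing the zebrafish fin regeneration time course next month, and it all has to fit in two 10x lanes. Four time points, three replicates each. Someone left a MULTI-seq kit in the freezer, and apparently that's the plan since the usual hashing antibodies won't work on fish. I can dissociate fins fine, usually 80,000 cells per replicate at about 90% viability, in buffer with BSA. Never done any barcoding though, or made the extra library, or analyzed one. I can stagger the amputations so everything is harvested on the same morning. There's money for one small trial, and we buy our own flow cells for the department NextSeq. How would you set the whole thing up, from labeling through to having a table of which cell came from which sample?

Harvest everything together, barcode all twelve samples separately, and load one pool across both lanes so lane and time point aren't confounded. Use 10x 3' chemistry, aiming for 12,000 to 15,000 cells per lane.

Wash twice in plain PBS first, because BSA soaks up the lipid label. Resuspend each sample in 180 µL, add 20 µL of premixed anchor and barcode (2 µM each), and leave for five minutes on ice. Add 20 µL of 2 µM co-anchor for another five. Quench with cold 1% BSA, wash twice, pool equally, strain, recount and load promptly. Use low-bind tubes and a swinging bucket to limit losses.

Add the MULTI-seq primer at cDNA amplification, and save the supernatant from the 0.6X bead cleanup, because it contains your barcodes. Clean it up and index it following the kit protocol. Sequence both libraries together, at about 25,000 expression and 5,000 barcode reads per cell.

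Run Cell Ranger against zebrafish, then deMULTIplex2 in R on each lane. Its readTags, alignTags and demultiplexTags functions take you from barcode FASTQs to your assignment table. I'd choose it over Seurat's HTODemux, which can mislabel singlets as doublets when lipid barcodes are sequenced deeply. Expect roughly 5 to 11% doublets, depending on the chip.

Spend the trial on uninjured and regenerating fins, taken through to shallow sequencing, to test the old kit and your cell recovery. Look for at least 70% singlets with no cell type missing. If labeling is weak, add a PBS wash and replace the anchors.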